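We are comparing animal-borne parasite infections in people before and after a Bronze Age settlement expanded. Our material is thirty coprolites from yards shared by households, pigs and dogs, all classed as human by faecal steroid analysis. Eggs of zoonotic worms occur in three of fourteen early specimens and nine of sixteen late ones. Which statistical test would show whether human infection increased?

Check the producers first, because human steroid profiles do not exclude dogs, and more dog droppings in the later yards could create your trend. Shotgun sequence interior material from all thirty, whatever their appearance. Compare deduplicated dog and human read counts, checking for short fragments and terminal C-to-T damage. No cutoff is validated, so include blanks, sediment and securely attributed coprolites. Set aside dog-dominated specimens as possibly canine and failures as unconfirmed. Then apply Fisher's exact test to the confirmed human specimens, remembering that some eggs merely pass through with food.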